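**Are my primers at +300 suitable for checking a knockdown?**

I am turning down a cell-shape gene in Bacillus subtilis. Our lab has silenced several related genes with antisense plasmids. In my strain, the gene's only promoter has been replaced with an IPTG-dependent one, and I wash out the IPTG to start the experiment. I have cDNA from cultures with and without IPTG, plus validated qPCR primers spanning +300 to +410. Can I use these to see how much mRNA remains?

Yes. Downstream primers can miss knockdown when antisense RNA depletes its binding site but spares the remaining message. That calls for one primer inside the targeted region and one outside, although reports are mixed and antisense users should compare both positions themselves.

Your strain shuts down transcription at the promoter, with no antisense involved, so production falls along the whole gene. Keep your primers. Subtract reference Ct from target Ct in each culture, then subtract the with-IPTG value from the without-IPTG value to get ΔΔCt. The fraction remaining is 2^(−ΔΔCt).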